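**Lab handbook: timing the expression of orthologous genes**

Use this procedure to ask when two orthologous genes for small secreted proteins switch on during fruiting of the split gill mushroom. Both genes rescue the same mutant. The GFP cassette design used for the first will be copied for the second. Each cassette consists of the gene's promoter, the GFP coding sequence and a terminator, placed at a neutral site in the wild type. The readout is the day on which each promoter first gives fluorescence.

Most people would simply swap the promoter and start the time course, and that is correct here. Copying a design becomes unsafe when a tag is joined to a small secreted fungal protein, where it can spare one ortholog and inactivate another despite normal localization. These cassettes make free GFP. Neither secreted protein is altered, and the readout concerns only the promoters.

1. Clone the second promoter into the existing cassette, so that both reporters share the same GFP and terminator.
2. Integrate it at the same neutral site, because genomic position affects expression.
3. Grow replicate cultures of both reporters and their parent together, since light, temperature and medium influence fruiting.
4. Photograph them daily at fixed exposure, so that intensities are comparable across days.
5. Subtract the parent's signal at each stage, because fungal tissue has fluorescence of its own.
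6. Apply one threshold to both reporters so that onset has a single definition, and report the first day on which each culture exceeds it.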